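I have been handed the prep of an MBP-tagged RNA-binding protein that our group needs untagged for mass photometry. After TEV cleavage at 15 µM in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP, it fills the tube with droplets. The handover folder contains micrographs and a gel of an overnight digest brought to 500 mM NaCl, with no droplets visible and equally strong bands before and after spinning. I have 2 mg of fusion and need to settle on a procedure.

I will raise the NaCl to 500 mM, spin, and purify the supernatant in the usual way.

That would be a poor choice for a protein like yeast Edc3 or Pat1. Their condensates form below 1 µM and withstand salt and glycerol, so a spin can send the product into the discarded pellet. For those I would screen arginine within an hour of condensation, since older droplets need more. My folder answers the question, though. Salt cleared even an overnight digest, and the matching bands show that the protein stayed in the supernatant. An arginine screen would use up material without changing my decision.

Here is my order of work.

1. I will cleave at 15 µM in the existing buffer, for no longer than the digest in the folder, and check completion on a gel.
2. I will add one volume of 5 M NaCl to about 13 volumes of digest, which brings 150 mM to roughly 500 mM, and mix gently.
3. After a look under the microscope, I will save an unspun sample and centrifuge the rest at about 20,000 × g for ten minutes.
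4. I will run equal volumes of supernatant and unspun sample. Dividing the first cleaved band by the second gives the soluble fraction, which should be close to one. The pellet tube stays on ice until I have seen that.
5. I will separate the product from MBP and TEV by chromatography, keeping 500 mM NaCl in the buffers so that droplets do not return.
6. I will measure that day, diluting to tens of nanomolar immediately before acquisition, with the blank and calibrants in the same final buffer.

A clear solution does not establish correct folding, so I will still look for the expected mass and for aggregates in the histogram.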